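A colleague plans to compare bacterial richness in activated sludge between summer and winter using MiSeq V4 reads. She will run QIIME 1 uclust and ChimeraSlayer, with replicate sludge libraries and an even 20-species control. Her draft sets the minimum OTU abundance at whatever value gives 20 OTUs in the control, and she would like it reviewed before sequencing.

Start with a mild filter, and change the pipeline if the control stays several-fold too rich, as it can with this software. Forcing the count to 20 risks deleting true members. One reasonable start is to remove OTUs with one or two reads, then those below 0.005% of all reads. Confirm that all 20 species remain. If a large surplus persists, inspect it for chimeras and contamination and move to UPARSE, mothur or a denoiser, which usually leave far fewer extras. Revise the draft so that any stricter cutoff also needs support from the sludge replicates.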